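Counting integrated HIV reporter copies in T cells is meant to show how well a drug blocks integration. After a week, however, untreated cultures have lost copies, probably because cells expressing viral genes are outgrown. A drug that also silences those genes preserves copies and looks weaker. Whenever growth precedes measurement, we measure those best able to grow.

**Exercise.**

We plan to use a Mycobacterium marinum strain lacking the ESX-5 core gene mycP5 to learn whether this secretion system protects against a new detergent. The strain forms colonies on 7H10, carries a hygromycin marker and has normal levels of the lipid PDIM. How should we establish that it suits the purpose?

**Solution.** This gene is normally essential, so obtaining colonies already favoured cells that could bear its loss. Silence probably relieves the T cells, whereas a permeable outer membrane relieves these bacteria. Detergent sensitivity from that permeability would be wrongly blamed on mycP5. Sampling earlier won't help, since selection happened at isolation.

Normal PDIM cannot clear the strain, as other defects also cause leaks. Complement it, and confirm that secretion of PE_PGRS proteins returns. Then compare triplicate lawns of parent, mutant and complemented mutant around discs holding 200 µg ampicillin and 25 µg clavulanic acid. Hypersensitivity that persists after complementation indicates a background defect. In that case, count only the detergent sensitivity that restoring mycP5 reverses.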